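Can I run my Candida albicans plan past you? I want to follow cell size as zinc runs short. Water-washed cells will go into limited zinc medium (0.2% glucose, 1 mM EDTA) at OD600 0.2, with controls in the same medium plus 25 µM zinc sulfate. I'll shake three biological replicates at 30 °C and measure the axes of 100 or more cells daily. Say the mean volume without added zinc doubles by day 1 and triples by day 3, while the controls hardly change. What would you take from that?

My first reading is that running short of zinc makes these cells enlarge. Tripling the volume means roughly 44% more along each axis if shape is unchanged, which is easy to resolve with your sample size.

Could the medium be doing it, though? Low glucose and a millimolar chelator are both stresses, and EDTA binds other metals too. But your controls have the same glucose, EDTA and water wash, and they stay the same size. The added zinc can occupy only 2.5% of the EDTA, so it is hardly neutralising the chelator, and much the biggest change is in zinc supply. For the medium to explain the enlargement on its own, the controls would have to enlarge too. Another medium might give a different magnitude, but that wouldn't undo this comparison.

So I'd stay with the first reading. Zinc limitation causes progressive enlargement of C. albicans in your cultures, about twofold by day 1 and threefold by day 3, and 25 µM zinc prevents it.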